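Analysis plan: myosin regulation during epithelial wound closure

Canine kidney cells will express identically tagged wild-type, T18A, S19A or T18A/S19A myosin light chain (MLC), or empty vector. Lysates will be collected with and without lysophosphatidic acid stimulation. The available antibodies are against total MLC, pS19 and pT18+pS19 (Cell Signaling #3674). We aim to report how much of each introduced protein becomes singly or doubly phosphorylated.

**Interpretation.** A #3674 band alone will not be scored as di-phosphorylation, because on immunoblots this antibody also recognizes S19A bearing only pT18. We expect it to detect wild type and S19A, whereas anti-pS19 should detect wild type and T18A. Neither should detect T18A/S19A.

**Primary measurement.** Lysates will be resolved on 10% gels with 30 μM Phos-tag and 60 μM MnCl2. Before blotting, gels will spend 30 minutes in transfer buffer containing 2 mM EDTA and 15 minutes in EDTA-free buffer. Each form's total-MLC density will be divided by the sum for the zero-, one- and two-phosphate forms. Endogenous bands, located using the vector control, will be excluded.

**Validation.** Parallel phospho-antibody blots will test whether the S19A signal aligns with mono-phosphorylated tagged wild type. Native lysates and immunofluorescence will not substitute, since both can make #3674 appear strictly di-phospho-specific.

**Limits.** Our expectation rests on thrombin-treated porcine endothelium and does not predict intensity. If S19A gives no band here, we will consult the total-MLC Phos-tag blot before calling it unphosphorylated.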